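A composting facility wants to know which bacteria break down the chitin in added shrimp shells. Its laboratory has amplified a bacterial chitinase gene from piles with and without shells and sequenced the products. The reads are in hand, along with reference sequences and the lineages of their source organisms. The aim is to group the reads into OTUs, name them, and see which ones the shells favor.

Each read records a gene's ancestry. Transfer spreads one gene clade across phyla, while duplication puts one genus in several clades. A Bayesian classifier's bootstrap votes therefore split among unrelated hosts, often leaving only "Bacteria" supported. Those votes still share a clade, so the labels should carry it.

Place each reference copy on a protein tree, prefix every rank (`CladeA_Bacteria;CladeA_Phylum;...;CladeA_Genus;`), and classify again. Report the clade and deepest supported taxon. Because diverse genes also supply many distinct variants for greedy clustering to merge, blurring names and treatment effects, build OTUs with OptiClust.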